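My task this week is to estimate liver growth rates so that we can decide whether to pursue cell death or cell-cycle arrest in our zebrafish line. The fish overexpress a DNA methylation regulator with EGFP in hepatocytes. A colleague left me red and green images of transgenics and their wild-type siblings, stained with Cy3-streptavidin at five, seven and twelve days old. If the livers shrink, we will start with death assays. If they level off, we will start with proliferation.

What catches my eye is that the stain relies on biotin in the very cells we have altered. Our ages also span the window, five to seven days, in which UHRF1-overexpressing livers go dark while sibling livers stay bright. Similar fading here would turn a plateau into a steep decline and send us after cell death for no good reason. Careful hand tracing would not recover the missing signal.

So I will first search the overlays for green liver that lacks red. Complete staining everywhere would let me keep Cy3. Failing that, I will take five-day transgenics with both signals and outline their left lobes separately in each channel. I need the geometric mean of the green-to-red area ratios, including its confidence interval, close enough to one that it cannot affect our conclusion, with no dependence on size.

If it passes, the entire transgenic curve comes from EGFP and the sibling curve from Cy3. If it does not, I will request sections. Only then will I fit log area against age.

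Transgene silencing could mimic shrinkage too, and I am only assuming the labels stay equivalent, so I want anatomical confirmation at twelve days before ordering assays.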